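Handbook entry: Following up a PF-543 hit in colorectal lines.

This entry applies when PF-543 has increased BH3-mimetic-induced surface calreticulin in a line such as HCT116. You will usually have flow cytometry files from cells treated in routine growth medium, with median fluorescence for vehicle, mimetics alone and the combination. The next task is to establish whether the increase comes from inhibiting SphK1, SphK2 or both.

1. Rinse, then treat in 5% delipidated FBS from the first experiment. Ordinary serum delivers the kinases' product, sphingosine-1-phosphate (S1P), and may conceal SphK1 inhibition.
2. Keep parallel ordinary-FBS wells to reveal any serum dependence.
3. Titrate PF-543 with and without submaximal mimetics. Focus on 100 nM, because enhancement there points to SphK1.
4. Assign no isoform from a micromolar-only response in ordinary FBS, since outside S1P could explain the inactive lower doses.
5. Add albumin-bound S1P back and look for lost enhancement, because masking remains a hypothesis based on one cell line.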